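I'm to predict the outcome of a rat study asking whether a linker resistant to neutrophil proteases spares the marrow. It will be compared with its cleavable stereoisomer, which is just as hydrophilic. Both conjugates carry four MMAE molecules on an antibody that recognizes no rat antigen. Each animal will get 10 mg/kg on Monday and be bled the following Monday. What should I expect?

The usual worry would be antigen binding in the marrow, but this antibody has no target there. What bothers me more is that the endpoint is borrowed from a different, quicker phenomenon. A response that takes weeks to gather looks just like no response if I leave early. In vaccinated mice, T cells against a tumor self-antigen can be undetectable at the antiviral peak and evident a month after dosing, possibly because their precursors are rare.

My Monday bleed could be that premature harvest, with cleavage injury as the straggler. I expect similar, near-normal counts, and a mistaken report that resistance buys us nothing.

First-week suppression seems chiefly to be a matter of hydrophobicity, where this pair doesn't differ. The harm from cleavage appears to accrue over successive doses, although the evidence is modest. I'll ask for four weekly injections at 10 mg/kg, with vehicle controls, and keep the day 8 bleed as an early reference. The deciding measurements will be neutrophils and reticulocytes before dosing on day 22 and again on day 29, backed by marrow histology that day.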